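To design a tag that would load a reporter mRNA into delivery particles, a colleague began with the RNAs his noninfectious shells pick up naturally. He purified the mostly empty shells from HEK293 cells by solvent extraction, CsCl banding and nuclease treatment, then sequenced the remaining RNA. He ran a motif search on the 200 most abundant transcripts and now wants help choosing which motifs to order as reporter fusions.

Hold the order until the transcript list has been rebuilt. Cellular RNA can pass through this purification with no shell present, so his motifs may describe whatever persists at that density.

He should process equal numbers of producing and mock-transfected cells identically, ideally three times, and sequence the same gradient position from each, even if the mock shows no band. Using edgeR, he can keep transcripts with at least eight times the mock's counts per million (CPM) and adjusted p below 0.01. They should also exceed 1 CPM in two or more samples and a mean particle log2 CPM of 0.5.

Next he should confirm them by equal-volume RT-qPCR, reband to check for carryover, and test whether opening the shells makes them digestible, with the mock treated alike. Total RNA from both cultures will reveal induction and supply similarly expressed, unenriched transcripts as the motif search's comparison set.

The surviving list may be too short to support a motif. In that case, testing pieces of confirmed transcripts makes more sense than loosening the filters.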